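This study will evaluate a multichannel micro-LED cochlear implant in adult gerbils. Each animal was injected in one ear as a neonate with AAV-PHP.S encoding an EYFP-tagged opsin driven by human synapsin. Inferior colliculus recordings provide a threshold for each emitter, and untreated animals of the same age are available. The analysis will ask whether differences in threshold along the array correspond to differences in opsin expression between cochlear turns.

Relating thresholds to ganglion labelling alone could overlook a second light-sensitive population. Despite the synapsin promoter, neonatal delivery can label most inner hair cells (IHCs). Thin mid-modiolar sections sample too few IHCs to exclude this, so we will examine extended rows together with their neurons.

**Preparation.** Both cochleae will undergo one hour of fixation in 3.7% formaldehyde and seven days in 0.12 M EDTA. Vibratome sections will be 220 µm thick and perpendicular to the modiolus (0.02 mm/s, 0.6 mm amplitude). One per turn will be analysed, and it must contain both populations.

**Staining.** A two-hour block in 16% goat serum with 0.6% Triton will precede 72 hours at 4°C in chicken anti-GFP (1:500, recognising EYFP), guinea pig anti-parvalbumin (1:200, neurons) and rabbit anti-calretinin (1:500, IHCs and some neurons). Sections will spend 48 hours in secondaries before being cleared and mounted in FOCM.

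**Counting.** Confocal stacks will span 30 µm at 40×, with 1 µm spacing for neurons and 3 µm for IHCs. The IHC positivity cutoff will be the mean of non-neural background plus two standard deviations. Densities will be expressed per ganglion volume and per 100 µm of row.

**Outcomes.** Because a depleted turn can still show a high labelled percentage, each population will receive three measures, with untreated animals as controls:

- Survival is total density divided by control density.
- Transduction among survivors is positive density divided by total density.
- Yield is positive density divided by control density.

**Interpretation.** Thresholds will be compared with both yields. If IHCs are positive, we will compare responses with those from ears subjected to kanamycin ablation of IHCs. Similar thresholds and amplitudes would implicate neurons as the main source, although latencies may differ. Existing evidence is sparse and covers one titre, so conclusions will rest on our own counts. Outer hair cells and glia would require further markers.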